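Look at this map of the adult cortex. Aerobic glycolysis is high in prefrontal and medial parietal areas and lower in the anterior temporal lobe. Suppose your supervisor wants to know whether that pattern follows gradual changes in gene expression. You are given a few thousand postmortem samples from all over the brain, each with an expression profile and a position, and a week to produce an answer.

Learn the gradients from the whole brain, and save the cortical mask for last. Cortex by itself is rather uniform, so masking early throws away contrasts that reveal the long axes passing through it. Run partial least squares between expression and standardized coordinates, folding left onto right, and keep about three components. Then project the cortical samples' scores onto the surface and regress glycolysis on them, parcel by parcel. Those seemingly irrelevant brainstem samples can improve your cortical answer. The evidence is still narrow, so fit cortex alone too, and compare the variance explained.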